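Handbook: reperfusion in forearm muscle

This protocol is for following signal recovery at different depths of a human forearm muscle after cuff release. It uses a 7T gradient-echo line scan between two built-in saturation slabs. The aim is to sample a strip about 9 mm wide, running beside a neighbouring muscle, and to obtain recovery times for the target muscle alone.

The neighbouring muscle lies where unsuppressed signal would enter the line. In human brain at 7T, vendor slabs leave lines wider than their gap, so assume the same here.

1. Begin at +9 mm, because the excess varies between set-ups and unnecessary narrowing wastes signal.
2. Take phase-encoded images with and without saturation to measure half-maximum width and retained centre signal.
3. Reduce the gap gradually, overlapping only while enough centre signal remains, since narrowing also dims the target.
4. Record reperfusion at the first setting that measures about 9 mm.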